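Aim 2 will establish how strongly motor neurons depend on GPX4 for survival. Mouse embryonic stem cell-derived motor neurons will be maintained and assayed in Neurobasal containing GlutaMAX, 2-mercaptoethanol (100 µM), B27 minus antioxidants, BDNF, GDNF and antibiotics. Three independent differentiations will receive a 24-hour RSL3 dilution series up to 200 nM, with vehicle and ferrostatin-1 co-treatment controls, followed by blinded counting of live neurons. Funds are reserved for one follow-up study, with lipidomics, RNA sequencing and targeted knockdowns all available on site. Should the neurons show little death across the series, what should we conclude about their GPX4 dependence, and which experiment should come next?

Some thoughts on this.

What is the usual reading? RSL3 inhibits GPX4, and the supplement lacks antioxidants. Survival would therefore suggest weak dependence and prompt a search for backup defenses.

Could the neurons depend strongly on GPX4 and still survive? I look at the medium again. It contains 100 µM 2-mercaptoethanol. That thiol reacts with cystine and delivers cysteine to cells without the usual cystine transporter. Shouldn't RSL3 act downstream of that? Largely, yes. But extra cysteine supports glutathione, which helps any GPX4 left uninhibited. It can also feed persulfides, which trap lipid radicals without GPX4. So this medium could still be protective, though labs report mixed results on whether this thiol blunts RSL3 killing.

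Could the thiol also consume the drug? RSL3 is an electrophile, and the thiol is in at least 500-fold excess. But chloroacetamides react slowly with ordinary thiols at neutral pH, so I rank that lower. Either way, the series stops at 200 nM. A modest shift in sensitivity could hide the whole killing curve.

Would the controls reveal this? No. Ferrostatin-1 tells me little when there is no death to rescue. Three differentiations and blinded counts limit noise and bias, but every well shares the medium. Is 24 hours too short? Probably not, since RSL3 usually kills sensitive cells within that time.

Where should the money go? Lipidomics and sequencing could end up describing resistance created by the medium. A knockdown in that medium could be masked too.

I would conclude only that the neurons tolerate up to 200 nM RSL3 under these conditions. Their GPX4 dependence remains open. I think masking is a substantial risk, though not a certainty. Next, repeat the series with and without 2-mercaptoethanol, withdrawing it the day before dosing. Keep vehicle and ferrostatin-1 in both arms, and extend the range to a few micromolar. If withdrawal reveals RSL3 killing that ferrostatin-1 prevents, the medium was probably hiding their dependence.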